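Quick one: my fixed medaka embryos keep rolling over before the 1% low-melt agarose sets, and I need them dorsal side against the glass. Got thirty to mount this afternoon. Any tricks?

Use barely enough agarose to cover each embryo, so it sets while you hold the position.

1. Keep the agarose at 37 to 40°C and mount two or three embryos at a time in separate drops, carrying over minimal buffer.
2. Roll each dorsal side down with a hair loop or gel-loading tip.
3. Slide the dish onto a cool metal block and steady them until the agarose grips.
4. Check orientation, add more agarose, and cover with PBS once set.

If the yolk still tips them, cast 1.5% agarose with embryo-width grooves, seat them dorsal side up, and lay a coverslip on top, inverting the assembly if needed.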